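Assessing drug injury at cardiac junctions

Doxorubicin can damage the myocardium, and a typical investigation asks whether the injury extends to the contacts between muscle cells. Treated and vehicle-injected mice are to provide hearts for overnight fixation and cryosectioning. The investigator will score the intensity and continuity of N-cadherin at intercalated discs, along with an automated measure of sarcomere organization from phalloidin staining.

Preparation should preserve the features whose loss will be read as injury. The recommended starting fixative is 3% glyoxal in PBS, consisting of 7.5 mL of 40% glyoxal and 92.5 mL of buffer. After perfusion, hearts remain in it overnight at 4 °C.

Glyoxal protocols written for brain or cultured cells frequently call for 0.8% acetic acid and should not be transferred unchanged. In mouse myocardium fixed for this long, the acid can erase glyoxal's entire advantage over paraformaldehyde for N-cadherin, whose signal-to-noise drops severalfold with at least one antibody. Healthy discs may then appear faint or interrupted, leaving less room to detect drug damage.

Other stains are an unreliable guide. Myosin, SERCA2 and phospholamban retain about four fifths of their signal-to-noise. Even so, when acid is the sole additive, automated sarcomere organization scores for myosin and phalloidin-stained actin decline severalfold. Both readouts in this experiment could thus suggest injury in an untreated heart.

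Doxorubicin and vehicle hearts should accordingly be processed together in fixative free of acid and ethanol.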